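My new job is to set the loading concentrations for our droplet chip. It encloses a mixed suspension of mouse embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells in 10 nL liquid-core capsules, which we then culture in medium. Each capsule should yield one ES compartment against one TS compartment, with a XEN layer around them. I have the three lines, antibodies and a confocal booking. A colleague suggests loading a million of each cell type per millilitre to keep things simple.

A million per millilitre means ten of each type per capsule. That could be too much XEN. In a capsule, as in a microwell, XEN and TS compete for the ES surface, and XEN usually binds it more strongly. Enough XEN can enclose ES before TS attaches. Sorting mostly stops within 24 hours, so the starting numbers matter most.

1. I will rank adhesion between unlike cells using doublet contact angles after an hour together. Larger angles suggest stronger adhesion. I expect XEN–ES first, then ES–TS, then XEN–TS.

2. If the ES–TS contact I need is weaker than XEN–ES, I must keep XEN too scarce to cover ES during sorting.

3. I will fix ES at six and TS at fourteen per capsule. Concentration equals mean cell number divided by capsule volume, giving 0.6 and 1.4 million per millilitre in the core stream. I will try XEN at 0.3, 0.5, 0.7 and 1.0 million, or three, five, seven and ten cells. Random loading will give mixed outcomes at every dose.

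4. I will stain all three lineages on days 1 and 3. Partial XEN coverage confined to ES on day 1 is a normal stage. A complete early shell suggests excess.

5. I will score direct ES–TS contact and whether XEN encloses both compartments or only ES. I want the dose that keeps the contact and covers both by day 3. Split compartments get their own tally, since they are linked to variable cadherin expression. With wild-type cells, I should expect only a small minority of correct structures.

6. I will titrate again if ES number or cell size changes, since the limit probably depends on ES surface area, or if we stagger addition or use induced endoderm.

The evidence for five versus ten is thin, and other labs have had mixed results. I need this series to check whether the effect holds in capsules at all.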